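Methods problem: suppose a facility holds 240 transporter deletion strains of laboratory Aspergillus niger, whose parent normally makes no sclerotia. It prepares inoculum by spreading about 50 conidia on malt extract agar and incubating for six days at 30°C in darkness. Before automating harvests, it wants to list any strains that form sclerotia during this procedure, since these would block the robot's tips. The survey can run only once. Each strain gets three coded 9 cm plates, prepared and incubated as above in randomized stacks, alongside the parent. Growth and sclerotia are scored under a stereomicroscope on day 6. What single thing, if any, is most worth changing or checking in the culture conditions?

The obvious worry is that we score 720 plates and find nothing because the conditions don't favour sclerotia. Laboratory A. niger is reluctant to make them, and their formation depends on medium, temperature and light, so a strain with the capacity could easily stay blank on malt extract agar. But what would that blank mean for us? We want to know which strains make sclerotia during the facility's inoculum procedure, and we are using that very procedure. A strain that makes them only on a richer or fruit-supplemented medium won't block these tips. Switching to an inducing medium could flag harmless strains and even miss one that responds to malt extract.

The same reasoning covers timing and density. Sclerotia might appear on day 10, but the harvest is on day 6. Fifty colonies will crowd one another and may behave differently from a single point inoculum, but that crowding is what the robot will meet. Slow-growing deletions are scored for growth, so we won't confuse a failed plate with a healthy negative.

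What about the stacks? Aeration and humidity vary with position, and both can affect development. Randomizing three plates per strain makes it unlikely that position consistently hides a producer, and together they give us about 150 colonies to inspect. A very sporadic producer could still escape, though no change of culture conditions would fix that while keeping the survey representative.

Finally, we have no positive control, so could we simply fail to see them? Sclerotia large enough to block a tip are compact, usually pale bodies, quite distinct from black conidial heads under a stereomicroscope. A known producer from another background would say little about whether our strains ought to have formed them.

Even with only one attempt, we run more risk of a misleading list by altering the conditions than by keeping them. We should change nothing and run the survey as planned.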